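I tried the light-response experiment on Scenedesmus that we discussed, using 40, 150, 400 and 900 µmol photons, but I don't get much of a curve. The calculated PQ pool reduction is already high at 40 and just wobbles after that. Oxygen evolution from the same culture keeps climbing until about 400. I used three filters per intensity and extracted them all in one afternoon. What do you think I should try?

The plateau may be real, but first check that the cells are at the intended irradiance when quenched. The pool responds within seconds, so filtration and transfer can erase the differences. I'd work in this order:

1. Meter the light at the filter, use a thin, moist cell layer, and keep it illuminated until it enters cold solvent.
2. Check your endpoints, because a weak reduced reference makes everything look high. Try about 2,000 µmol photons m⁻² s⁻¹ for 30 seconds for reduction, and far-red or 20 µM DCMU plus light for oxidation. Darkness is unreliable in green algae unless they are well aerated.
3. Replot your values as PQH₂/(PQ + PQH₂), keeping any that scored above 100%. In Chlamydomonas, minutes of moderate light can reduce more PQ than the brief reference does, probably through exchange with stored PQ. Scenedesmus may differ, but keep exposure times equal and run a time course if samples overshoot.
4. Plot your existing values against extraction and injection order. Plastoquinol oxidizing while it waits could explain the wobble, so randomize intensities and inject promptly.
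5. Add points at 5, 10 and 20 µmol, with 5 mM bicarbonate in both assays. The pool may really become reduced early, since oxygen evolution measures flux and can rise with little redox change.

Start with just the two references, 10, 40 and 400, in triplicate. If the references barely separate, fix those treatments or the extraction first. If they separate cleanly and a curve appears, run the full series. If 40 stays high with tight replicates, the early plateau is probably real, and I'd confirm it in three independent cultures.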